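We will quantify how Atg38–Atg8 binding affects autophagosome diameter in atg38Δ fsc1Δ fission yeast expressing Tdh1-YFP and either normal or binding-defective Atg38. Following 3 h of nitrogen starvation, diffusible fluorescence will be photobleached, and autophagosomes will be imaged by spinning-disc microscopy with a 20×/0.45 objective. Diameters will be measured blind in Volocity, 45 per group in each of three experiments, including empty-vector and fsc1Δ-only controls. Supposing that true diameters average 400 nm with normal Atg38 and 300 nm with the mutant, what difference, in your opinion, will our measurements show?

Let's follow the sample through. Starvation induces autophagy, and deleting fsc1 holds autophagosomes back from vacuolar fusion, so they accumulate and may crowd together. Tdh1-YFP fills their interiors, which makes brightness report volume. Bleaching clears the cytosol but also dims any autophagosome the beam hits. The medium and coverslip can add background and blur, though these should be similar between strains.

Then we reach the objective. With emission near 530 nm and an aperture of 0.45, even a point appears roughly 600 nm wide at half maximum. The spinning disc barely improves that, and typical camera pixels at 20× span roughly 300 to 800 nm of specimen. Could 100 nm still show through? Filled spheres of 400 and 300 nm contribute equivalent Gaussian widths of roughly 210 and 160 nm. Adding each in quadrature to the blur gives about 635 and 620 nm. A true 25% reduction becomes roughly 2 to 3%, easily obscured by pixelation, focus and neighbouring spots.

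We should also ask what Volocity calls an edge. At equal cargo concentration, the smaller sphere holds only about 42% as much YFP. A fixed threshold or a hand-drawn outline could therefore make mutant spots look smaller, but by an amount set by brightness and bleaching. Losing the dimmest spots altogether would push the other way. Neither blinding nor the genetic controls calibrates this.

So we should expect nearly identical widths, around 600 to 700 nm or more, with the mutant only roughly 15 nm smaller and probably indistinguishable. Its spots should be dimmer, but we will not recover the 100 nm difference. To measure that, we should use electron microscopy, or a 100× objective of aperture 1.4 or higher with adequate sampling and bead-calibrated blur correction, preferably with super-resolution.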